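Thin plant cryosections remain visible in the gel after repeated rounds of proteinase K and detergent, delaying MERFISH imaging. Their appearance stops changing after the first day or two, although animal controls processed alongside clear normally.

What remains is almost certainly cell wall, and the sections are probably ready to image. Proteinase K and detergent remove protein and lipid but leave cellulose, pectin and lignin, so plant tissue can stay visible and still give good data. The plateau suggests digestion has finished, and the animal controls show that the reagents work.

Stop digesting and judge by fluorescence instead. Wash one slide, check its autofluorescence, then stain with DAPI and polyT and inspect it, including the readout channels. If the gel is flat, nuclei are sharp and cell interiors have little background, go ahead. Distinct spots from a verification probe for your species are the best evidence before committing a cartridge.

If there is broad fluorescence or brown color, pigments and phenolics are the likely cause. Photobleach for about three hours before staining, recheck at the same settings, and repeat while it keeps improving. Lignified walls often stay bright and are best masked during analysis.

For the next batch, extract pigments with ethanol and photobleach for 3 to 8 hours before hybridization, checking autofluorescence before, after and on the run day. Digest for one day at 47 °C, then hold in clearing buffer without enzyme at 37 °C for 1 to 4 days. Pilot these timings, especially in lignified or pigmented tissue.

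If background is low but spots are scarce despite good RNA quality, the walls may be limiting probe access. On spare sections, try roughly 0.5% cellulase and 0.25% macerozyme with RNase inhibitor for 10 to 20 minutes before hybridization. Keep this mild, since overdigestion loosens sections and the walls provide useful outlines for segmentation.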